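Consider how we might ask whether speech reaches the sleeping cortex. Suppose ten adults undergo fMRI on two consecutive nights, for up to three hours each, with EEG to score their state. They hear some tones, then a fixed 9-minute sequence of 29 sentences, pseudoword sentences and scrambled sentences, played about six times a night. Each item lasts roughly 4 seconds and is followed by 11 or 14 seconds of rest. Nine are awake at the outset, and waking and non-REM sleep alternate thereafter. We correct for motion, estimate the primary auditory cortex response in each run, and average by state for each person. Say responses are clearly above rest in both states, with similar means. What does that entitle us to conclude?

We may conclude that spoken sound still activates primary auditory cortex during non-REM sleep, at a strength that looks broadly like the waking response. Each item is followed by enough rest for the blood oxygen signal to fall most of the way back, and the EEG tells us which responses belong to sleep, so we have direct evidence that the input gets through.

We might wonder about the order of events. Nine of our ten participants first hear the sequence awake, and responses often shrink with repetition, so sleep tends to be tested with more familiar material. That would matter if we had found a weaker response in sleep and wished to blame sleep for it. Here, however, adaptation would work against what we observe, and it cannot create a response above rest. For it to explain the similar means, sleep would have to enhance the response by about as much as repetition reduced it, in which case the sound would still be reaching the cortex. Since the states alternate, the waking average also includes repeated presentations. Our conclusion stands.

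With ten people, we should call the responses similar without claiming that they are identical. And because primary auditory cortex responds to sound whether or not it has meaning, our finding concerns the arrival of speech. To ask whether it is understood, we would go on to compare the three kinds of item in language regions.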